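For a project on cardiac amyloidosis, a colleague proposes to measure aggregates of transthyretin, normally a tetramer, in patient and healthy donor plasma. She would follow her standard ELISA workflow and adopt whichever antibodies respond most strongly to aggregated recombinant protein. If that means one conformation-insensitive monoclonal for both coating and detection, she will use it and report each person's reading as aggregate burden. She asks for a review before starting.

A quick result could assign healthy donors an aggregate burden that is really plasma background. In p53 assays, this arrangement can excel on recombinant aggregates while controls read nearly as high as patients. Transthyretin may or may not behave likewise. She should try several pairs on roughly ten patient and ten donor plasmas, including her favourite and, if possible, a detector that recognises unfolded protein. She should keep her favourite if donors stay close to the blank and apart from patients. Failing that, she should choose whichever pair distinguishes the groups best, even with less signal.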